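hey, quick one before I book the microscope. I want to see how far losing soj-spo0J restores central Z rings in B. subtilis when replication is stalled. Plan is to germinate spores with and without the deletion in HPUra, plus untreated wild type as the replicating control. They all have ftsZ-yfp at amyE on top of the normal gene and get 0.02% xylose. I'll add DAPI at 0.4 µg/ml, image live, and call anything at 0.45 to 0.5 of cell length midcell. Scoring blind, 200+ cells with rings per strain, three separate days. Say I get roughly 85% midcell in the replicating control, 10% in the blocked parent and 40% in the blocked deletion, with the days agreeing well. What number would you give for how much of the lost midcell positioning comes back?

The thing that catches my eye is the extra, tagged copy of FtsZ, since ring assembly is sensitive to FtsZ levels and the YFP fusion isn't fully functional by itself. To spoil your number, though, it would have to misplace rings substantially, or do so differently in the deletion. You have native FtsZ doing the work, low induction, and the same construct and xylose in every group. Your controls would also show it behaving sensibly, with 85% midcell during replication and a collapse to 10% in HPUra. I wouldn't change anything on its account.

I'd say about 40% of the lost midcell positioning comes back. Blocking replication costs 75 percentage points (85 minus 10), the deletion recovers 30 of them (40 minus 10), and 30/75 is 0.40. It's a coincidence that this matches the raw 40% in the deletion, so show the calculation when you write it up.

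With 200 or so ring-bearing cells per group, counting error on that recovery is roughly ±10 percentage points at 95% confidence, and tighter if that's 200 each day. Work out the fraction separately for each of the three days and report the mean and spread.

That's a clear partial rescue: among cells that form a ring, losing soj-spo0J raises midcell placement fourfold under the block and closes about two fifths of the gap to replicating cells. Go ahead and book the microscope.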